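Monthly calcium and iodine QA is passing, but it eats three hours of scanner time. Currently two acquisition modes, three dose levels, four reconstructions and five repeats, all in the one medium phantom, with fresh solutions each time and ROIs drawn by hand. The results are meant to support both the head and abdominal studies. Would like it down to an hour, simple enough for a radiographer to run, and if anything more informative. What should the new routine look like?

I would trade most of the repeats and reconstructions for a second phantom size. Beam hardening changes calcium and iodine readings, in directions that can differ between modes, so one medium phantom represents neither heads nor abdomens well.

Use a roughly 18 cm head phantom and a 30 to 35 cm body phantom, or one core with a removable ring. Scan each with its actual study mode, dose and reconstruction, three times, repositioning once. That is six scans, or twelve if both studies use both modes. Add one low-dose body scan as a stress test.

Replace fresh solutions with solid inserts in fixed positions, such as a blank, iodine at 2, 5 and 10 mg/ml, and calcium at 50, 100 and 200 mg/ml. Sealed solutions are a cheaper alternative if you track their weight and replace them periodically.

Give the radiographer saved protocols, a marked cradle and a one-page checklist. If you analyse in Siemens LiverVNC, keep its iodine beam hardening correction on for iodine, with a head-sized ratio. It overcorrects calcium at body size, so for both QA and the studies, save calcium presets with it off and a ratio and calibration for each size and mode. Have a script or ROI template chart bias, slope, blank reading and noise. Set warnings at two standard deviations from baseline and action at three, provided that fits the studies' accuracy needs. After a failure, reposition and repeat once, then call physics.

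Run both routines together for two or three months to link the records. Keep the full matrix for annual testing, tube changes and software upgrades.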